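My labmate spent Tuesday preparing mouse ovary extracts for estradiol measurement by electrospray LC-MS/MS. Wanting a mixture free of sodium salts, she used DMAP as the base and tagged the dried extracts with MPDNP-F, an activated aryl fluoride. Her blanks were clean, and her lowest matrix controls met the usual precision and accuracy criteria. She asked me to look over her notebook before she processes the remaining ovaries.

Carry on with DMAP and process the remaining ovaries as planned. The time to question that base is when estradiol is being sulfonylated, as with dansyl chloride or pyridine-3-sulfonyl chloride. There it gives appreciably less product than carbonate buffer, and quinuclidine in acetonitrile is the first choice for avoiding salts.

The notebook shows that the tag is MPDNP-F. No sulfonylation is involved, and DMAP promotes this reaction, so there is no reason to redevelop the preparation. Include the normal calibrators, blanks and low controls in each batch, and report results within the validated range.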